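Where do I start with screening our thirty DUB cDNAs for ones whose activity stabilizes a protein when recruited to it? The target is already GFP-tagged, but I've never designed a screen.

Fuse each DUB to the GFP nanobody vhhGFP4, weakened with R35Q, and test them one per well, reading target GFP by flow cytometry. The original binds so tightly that even a dead DUB can stabilize the target, masking catalysis. Use one backbone with a flexible linker and a separately expressed BFP to mark transfected cells. Ideally, express mCherry from the target's transcript too, so the GFP/mCherry ratio corrects for expression.

Before cloning, check that the target has room to rise. Treat for four to six hours with 10 µM MG132 or 1 µM TAK-243, the ubiquitin E1 inhibitor. A twofold increase is a workable window. Then pilot a few fusions, including a broadly active catalytic domain such as USP2 or USP21. The best affinity may vary by target, so check that active beats catalytically dead before cloning all thirty. If both stabilize, try E103Q instead of R35Q.

Screen in 96-well plates, using HEK293T cells if your biology allows, with about 100 ng DNA per well. Run triplicates on two separate days, with nanobody alone on every plate. Read at 24 to 48 hours, comparing median GFP at matched BFP levels. Use the same nanobody alone as your baseline, because its binding can brighten or stabilize GFP.

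That baseline can underestimate a fusion's background, so retest hits alongside a catalytically dead fusion and the DUB without nanobody. You want those that need both activity and recruitment, as some, notably OTUB1, can stabilize proteins without catalysis. Confirm slower turnover with a cycloheximide chase. Before dismissing a favourite that fails, check its expression and try the nanobody at the other end.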